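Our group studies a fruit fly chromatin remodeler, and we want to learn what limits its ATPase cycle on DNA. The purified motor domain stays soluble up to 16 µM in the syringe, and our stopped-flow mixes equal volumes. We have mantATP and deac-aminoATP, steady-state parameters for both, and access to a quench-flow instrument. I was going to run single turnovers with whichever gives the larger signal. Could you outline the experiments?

Let diphosphate affinity decide between them. A product that leaves the enzyme loses its fluorescence enhancement. When cleavage and release are fast, that loss shares the rate of any preceding conformational change and can shrink, cancel or invert its signal.

With fast binding, the slow amplitude is about fD × ΔFD − fT × ΔFT. Here f is the fraction bound, ΔF is the enhancement over free nucleotide, D is the product complex, and T is the initial triphosphate complex. Even a 50% gain in enhancement disappears if occupancy falls by a third.

1. Obtain both diphosphates and measure binding to remodeler-DNA at several concentrations. Fit kobs = kon[diphosphate] + koff. Intercepts are imprecise, so check koff by chasing with unlabeled ADP. Calculate Kd = koff/kon, for which your Km values cannot substitute.

2. Estimate fD ≈ [E]/([E] + Kd), using the 8 µM you will have after mixing. A Kd of 1 µM would retain about 90%, whereas 8 µM would retain half. Rapid dissociation is acceptable if rebinding maintains occupancy.

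3. Take the better-retained analog, provided it is hydrolyzed and binds several times faster than the following step. Use 8 µM enzyme, about 1.5 µM nucleotide and saturating DNA.

4. Run its diphosphate under identical conditions. Matching final fluorescence supports both reactions ending in the same complex.

5. Measure cleavage by quench-flow and phosphate release with a biosensor. If both follow the slow fluorescence phase, either cleavage or something earlier could be limiting.

6. Separate those possibilities with ATPγS carrying the same label, after verifying negligible hydrolysis during the recording. A remaining slow phase supports a change before cleavage. Check that its rate levels off with enzyme concentration and that it persists with a single-isomer label.

The two fluorophores may sense different movements, so report rates for the analog used. If neither product is well retained, model release explicitly, and do not conclude that a step is absent because its phase is.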